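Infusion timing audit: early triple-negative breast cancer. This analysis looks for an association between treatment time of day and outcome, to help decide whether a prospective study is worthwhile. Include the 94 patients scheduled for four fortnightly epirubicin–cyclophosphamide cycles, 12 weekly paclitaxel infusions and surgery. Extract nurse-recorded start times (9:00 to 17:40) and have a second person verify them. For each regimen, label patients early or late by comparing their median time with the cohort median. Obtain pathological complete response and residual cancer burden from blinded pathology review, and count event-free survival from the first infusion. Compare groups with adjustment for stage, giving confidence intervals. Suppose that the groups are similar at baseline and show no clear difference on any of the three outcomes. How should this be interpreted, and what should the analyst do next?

The meaning of a null result depends on how large an effect it could have missed. With about 47 patients per group and a complete response rate of roughly 40%, the 95% confidence interval on the difference would extend about 20 percentage points either way. Event-free survival will probably be less informative still, because events will be few. A clinically useful effect could therefore remain undetected.

Splitting at the median also loses information, roughly equivalent to a third of the sample for a linear trend. However, it would usually weaken such a trend without reversing it. Concealing a strong effect would require something like a midday peak or a benefit confined to the extremes, and nothing given suggests either. The split is reasonable for an exploratory audit.

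Timing labels are assigned using infusions given after the survival clock starts, which could introduce bias if many patients progressed or stopped early. Few are likely to progress before paclitaxel, and neither label requires longer survival than the other, so this should be minor.

The audit should be reported as showing no clear association within daytime treatment hours, with confidence intervals stating which effects remain possible. It does not demonstrate equivalence. The analyst should report how far apart the groups' times actually were and run one sensitivity analysis with time as a continuous variable, which will probably agree, without searching for better cut-offs. These data alone do not justify a prospective trial. If worthwhile benefits remain within the intervals, pooling records across centres is the proportionate next step.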